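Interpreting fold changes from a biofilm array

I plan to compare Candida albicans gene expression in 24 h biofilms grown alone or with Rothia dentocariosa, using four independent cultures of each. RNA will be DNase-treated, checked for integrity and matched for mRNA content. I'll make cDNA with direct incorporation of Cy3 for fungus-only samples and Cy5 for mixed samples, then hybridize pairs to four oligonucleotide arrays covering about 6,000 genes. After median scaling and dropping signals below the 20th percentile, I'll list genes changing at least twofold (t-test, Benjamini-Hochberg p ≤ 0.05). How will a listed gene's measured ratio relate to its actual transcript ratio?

The measured ratio will be roughly the true ratio multiplied by an unknown, gene-specific dye bias, so some listed genes may not have changed at all.

Cy3 and Cy5 incorporate with different efficiencies that depend on sequence, and their relative signals also vary with spot intensity. Because every mixed sample gets Cy5, these effects are inseparable from the response to Rothia. Median scaling removes only the overall imbalance. The remainder repeats on all four arrays, so it can pass the t-test and push genes across the twofold cutoff, although very large changes probably have the right direction. Reverse the dyes on two arrays, apply loess normalization, and include dye in the model.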